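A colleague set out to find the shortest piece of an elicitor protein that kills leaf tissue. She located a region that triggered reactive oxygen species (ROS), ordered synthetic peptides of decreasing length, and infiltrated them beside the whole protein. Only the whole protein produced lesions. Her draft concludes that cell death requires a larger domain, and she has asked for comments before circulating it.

The conclusion is premature, because a segment that gives only ROS as a free peptide can still kill when fused to a carrier. She should keep peptides for ROS and map death with purified His-tagged maltose-binding protein (MBP) fusions, left uncleaved. These should be infiltrated at equal molarity, well above the whole protein's half-maximal dose. A segment counts as inactive at that dose only when its intact fusion repeatedly resembles MBP alone while a longer fusion kills. Since the evidence covers one protein family, she should also compare her core in both formats.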